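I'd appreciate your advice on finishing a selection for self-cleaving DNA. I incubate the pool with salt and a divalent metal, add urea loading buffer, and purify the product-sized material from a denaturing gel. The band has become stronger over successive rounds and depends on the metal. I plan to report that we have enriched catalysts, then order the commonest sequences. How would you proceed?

That report could credit catalysis to molecules that are still whole. With reaction salts present, some guanine-rich strands stay compact in urea and run at the product position. They too can require metal and take over a pool. How often this happens is unknown, so check yours before ordering.

Extract the band, heat it free of salt, and run it again at once with size markers. A cleaved strand remains short, whereas an unfolded one reappears at full length. For confirmation, label the two sides of the cleavage site differently and look for two separate fragments.

If most of the band is intact, return to an early pool. Either way, change your workup.

1. Stop reactions with twice as much EDTA as divalent metal.
2. Precipitate with ethanol and rinse with 70% ethanol, since EDTA leaves monovalent salt available.
3. Resuspend in 7 M urea containing EDTA and no added salt.
4. Prepare the gel, heat samples for five minutes at 90 °C, and load without pausing. With residual salt, minutes of cooling allow refolding.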